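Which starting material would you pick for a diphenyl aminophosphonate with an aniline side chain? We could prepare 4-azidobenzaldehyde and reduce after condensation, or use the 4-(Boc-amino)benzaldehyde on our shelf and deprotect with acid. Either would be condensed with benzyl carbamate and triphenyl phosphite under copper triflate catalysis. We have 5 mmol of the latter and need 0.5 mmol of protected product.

Putting an acid-sensitive amine mask, an aldehyde and a Lewis acid together does recall a bad case. With 5-aminopentanal, even two Boc groups give 5% or less, possibly because one comes off and the chain cyclises. There it pays to use the azide, which gives about 60–70%, and reduce afterwards with supported triphenylphosphine.

For that kind of failure, though, the nitrogen must be able to reach its own aldehyde. Yours sit para to each other on a rigid benzene ring, so they cannot meet. Boc-protected aniline side chains are indeed workable, giving roughly 30–50% as diphenyl esters.

Take the Boc compound from the shelf. Condensing 2 mmol should give about 0.6–1.0 mmol, which you can purify and deprotect as usual, with no azide to prepare.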